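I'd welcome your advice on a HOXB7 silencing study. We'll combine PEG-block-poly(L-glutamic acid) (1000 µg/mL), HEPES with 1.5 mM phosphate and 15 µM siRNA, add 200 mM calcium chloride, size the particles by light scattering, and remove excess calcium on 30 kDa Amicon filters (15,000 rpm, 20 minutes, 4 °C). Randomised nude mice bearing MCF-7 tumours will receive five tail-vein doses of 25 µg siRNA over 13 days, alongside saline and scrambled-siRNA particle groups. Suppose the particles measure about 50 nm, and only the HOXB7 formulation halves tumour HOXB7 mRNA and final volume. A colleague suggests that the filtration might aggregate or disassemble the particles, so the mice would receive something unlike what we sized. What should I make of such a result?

The useful question is whether damage during filtration could produce the pattern you describe. If the particles fell apart, much of the free siRNA could be lost through the filter, and any injected would be rapidly degraded or cleared by the kidneys. If they aggregated badly, they would tend to stay on the membrane or lodge in the lungs, liver and spleen. Either change would be expected to reduce tumour delivery, and neither would create sequence-specific silencing.

The scrambled particles also go through the same filtration, so any effect of aggregates, residual calcium or polymer should appear in that group too. Gross damage is not especially likely in any case, since the polyglutamate binds and stabilises the calcium phosphate core while the PEG shell keeps the particles apart. Your 50 nm figure describes the particles before filtration and should be reported that way, but the comparison between groups does not depend on their keeping exactly that diameter.

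With randomised animals, no response to scrambled siRNA, and a fall in the intended transcript within the tumour, the filtration concern does not alter the interpretation. Provided the differences stand clear of the variation between mice, you can conclude that the formulation delivered active siRNA after intravenous dosing, halved HOXB7 mRNA and halved final tumour volume, which supports HOXB7 silencing as the cause of the slower MCF-7 growth.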